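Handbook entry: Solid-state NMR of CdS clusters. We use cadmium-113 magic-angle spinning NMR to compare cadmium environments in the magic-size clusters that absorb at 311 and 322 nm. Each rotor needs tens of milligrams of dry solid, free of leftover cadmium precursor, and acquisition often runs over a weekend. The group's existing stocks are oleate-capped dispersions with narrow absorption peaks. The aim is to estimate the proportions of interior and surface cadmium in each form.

1. Begin a fresh synthesis with phenylacetic acid replacing oleic acid. Cleaning up oleate stocks can create ordinary quantum dots, whose interior cadmium would be counted as part of the clusters. Phenylacetate clusters tolerate cleanup better, for unknown reasons. The evidence is qualitative and not every group finds the same, so never skip step 4.

2. End the reaction before dots appear. Start from the oleate recipe of 20 minutes at 180 °C under nitrogen, with 30 mmol/kg elemental sulfur in octadecene and four cadmium per sulfur. Adjust it, because phenylacetate dissolves and reacts differently.

3. Select the isomer by incubation, waiting until its band stops growing. With oleate, roughly 20 hours at 4 °C yields the 311 nm form, whereas 60 °C yields the 322 nm form.

4. Rehearse the isolation on a small portion. Compare isopropanol, at three volumes per volume of toluene, with an aprotic antisolvent, since alcohols can favor 311 nm. Take spectra initially, after every wash and once dry. Accept the shortest procedure that removes free ligand and precursor while leaving the band in position, about 10 nm wide, with no new red tail.

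5. Dry rapidly under vacuum at a controlled temperature and pack the rotor immediately. Solids can pass from 322 to 311 nm at 15 °C and return at 50 °C, so cold storage cannot preserve both.

6. Calibrate and regulate the temperature inside the rotor, because spinning heats the sample. Time the conversion of spare powder at that temperature and keep acquisition well within it. Otherwise, a weekend's signal may average two isomers.

7. Redisperse some powder afterward and measure its absorption. A moved band points to isomer conversion, and added absorption at longer wavelengths points to dots. Report site proportions only for unchanged samples, and name the ligand, since identical peak positions do not prove identical cores.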